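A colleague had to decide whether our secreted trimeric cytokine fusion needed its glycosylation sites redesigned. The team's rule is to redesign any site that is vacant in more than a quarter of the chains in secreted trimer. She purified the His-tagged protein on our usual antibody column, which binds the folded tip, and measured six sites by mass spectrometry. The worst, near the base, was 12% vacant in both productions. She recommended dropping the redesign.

The recommendation is premature, because the rule concerns all secreted trimer and she measured only what the antibody retained. A fold-dependent antibody can enrich well-glycosylated molecules, lifting occupancy by roughly 20 percentage points or more even at distant sites. Her 12% vacancy could conceal a value above 30%. Both productions passed through the same selection, so their agreement cannot exclude this.

She should split at least two independent harvests between the antibody column and nickel resin. From the nickel eluate, she should isolate trimer by size exclusion and check it on a native gel. After identical analysis, she should calculate glycosylated signal over glycosylated plus unglycosylated signal, and compare each site's gap between routes with its variation between productions. The redesign rule should then be applied to the nickel-purified trimer.

Simply adding 20 points of vacancy would be wrong. Evidence for the effect is narrow, and its size and even its direction may differ for our antibody. Until the split harvests are measured, the decision stays open.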